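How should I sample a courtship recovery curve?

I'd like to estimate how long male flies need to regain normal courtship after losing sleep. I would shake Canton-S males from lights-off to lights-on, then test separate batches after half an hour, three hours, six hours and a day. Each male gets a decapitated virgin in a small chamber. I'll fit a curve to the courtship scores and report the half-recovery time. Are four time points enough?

Your starting point matters more than the number of samples. Shaking from lights-off (ZT12) to lights-on (ZT0) barely changes morning courtship in these males, so you would be fitting recovery from almost no deficit. Courtship does fall if those 12 hours run from ZT16 to ZT4, and it falls severely after 16 hours.

Use ZT12-ZT4, with intermittent shaking totaling about 15 seconds each minute. Take your first ten-minute measurement about 30 minutes after stopping, and count all recovery times from ZT4.

Run two comparison groups at every time point. One stays undisturbed and supplies the baseline for that time of day. The other is shaken during ZT20-ZT4 at 30 seconds per minute, giving the same total and the same finish. Expect those males to start out courting much more than the 16-hour males, because the amount of shaking does not account for the deficit.

Record walking speed too, as the 16-hour males start out slower. Keep your four times for the first run, then add samples wherever the gap from undisturbed males closes fastest.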